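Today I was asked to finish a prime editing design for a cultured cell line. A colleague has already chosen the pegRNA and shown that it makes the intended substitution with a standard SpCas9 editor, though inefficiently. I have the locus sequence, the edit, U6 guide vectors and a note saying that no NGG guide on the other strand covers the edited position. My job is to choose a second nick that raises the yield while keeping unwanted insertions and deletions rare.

The note mentions only NGG. SpCas9 also recognizes NAG, weakly, so an edit-specific guide may still exist. That is worth finding because such a PE3b guide nicks mostly after editing, whereas an ordinary PE3 guide also nicks the starting allele and permits the paired nicks that promote indels. I shouldn't settle for PE3 yet.

First, I'll agree on an indel ceiling and write out both alleles. In the edited one, I'll find all 20-base protospacers followed by NGG or NAG on the strand opposite the pegRNA protospacer.

Second, I'll mark a hit as PE3b when the edit alters its protospacer or creates its PAM. No nick is too close to consider. If the edit merely turns NAG into NGG, I expect only partial selectivity, since the original is already a target.

Third, I'll order PE3b guides from both PAM classes ahead of anything else. New PAMs and edits within roughly ten bases of the PAM rank highest, because distant mismatches are often tolerated. NGG breaks ties. Spare places go to NGG PE3 guides nicking about 40–100 bases away in either direction.

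Fourth, I'll check the spacers for U6. Where the first base isn't G but the second is, I may trim to 19 bases instead of adding a G. That practice is borrowed from pegRNAs and is unproven here.

Fifth, I'll sequence replicates with untreated and pegRNA-only controls. Using fractions of correct, indel-free reads, correction is (treated − baseline)/(1 − baseline), with untreated cells as baseline. A guide must beat the pegRNA alone, which matters especially for NAG, where evidence is sparse and some guides may do nothing. Of those under the ceiling, I'll take the best correction-to-indel ratio, or use no nick if none passes.

Finally, if editing is clean but still low, I'll try non-nicking guides with 14–15-base spacers about 30–60 bases from the pegRNA on either strand. I'd expect a doubling at best, and I'll measure indels again.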